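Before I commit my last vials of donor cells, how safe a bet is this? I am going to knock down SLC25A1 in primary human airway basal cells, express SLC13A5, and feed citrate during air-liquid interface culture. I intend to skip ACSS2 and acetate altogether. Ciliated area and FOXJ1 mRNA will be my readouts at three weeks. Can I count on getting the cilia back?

You can expect some of them back. In exactly this system, SLC13A5 with citrate partly restores ciliated differentiation, while SLC13A5 without the supplement does not. Why recovery stops short of normal is unsettled, so don't treat a remaining gap as a failed experiment.

You are also right to skip the acetate route. It makes the knockdown's ciliation worse, even though ACSS2 increases total acetyl-CoA in basal cells.

Include a transporter-only group, make sure that feeding raises intracellular citrate, and compare both readouts against the untreated knockdown. Thaw the vials, with partial recovery as your target.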